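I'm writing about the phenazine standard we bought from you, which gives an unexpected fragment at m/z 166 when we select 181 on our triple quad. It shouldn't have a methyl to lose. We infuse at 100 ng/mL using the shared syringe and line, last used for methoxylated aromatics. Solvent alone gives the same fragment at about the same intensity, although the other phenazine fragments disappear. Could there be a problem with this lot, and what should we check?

The lot is very unlikely to be the problem. The 166 fragment is just as strong in solvent alone, while the true phenazine fragments disappear, so it comes from a background ion at m/z 181 that your quadrupole cannot separate from protonated phenazine.

The likeliest source is carryover in the shared syringe and line, since methoxylated aromatics readily lose a methyl radical. Contaminated solvent or vials come next, followed by residue in the ion source.

The quickest check is to infuse the same solvent with a clean syringe and new tubing and fittings, monitoring the 181 to 166 transition. If the signal collapses, you have found it. Replace the old line and rinse the dismantled syringe several times each with methanol, isopropanol and your infusion solvent.

If it persists, try a fresh bottle of solvent and fresh additive in clean glass. If that changes nothing, flush the probe and clean the spray shield and inlet according to the manufacturer's instructions. Once the blank is low, make a fresh phenazine dilution, because the shared syringe may have contaminated the old one.

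Should the background prove stubborn, inject the standard onto a short C18 column. Phenazine's fragments should rise together as one peak, while 166 stays flat or elutes elsewhere. In the meantime, you can tune on the fragments that vanish in the blank, but exclude 166 from automatic optimization so the software doesn't select it. If 166 ever tracks the phenazine peak and grows with concentration, send us those traces and the lot number.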